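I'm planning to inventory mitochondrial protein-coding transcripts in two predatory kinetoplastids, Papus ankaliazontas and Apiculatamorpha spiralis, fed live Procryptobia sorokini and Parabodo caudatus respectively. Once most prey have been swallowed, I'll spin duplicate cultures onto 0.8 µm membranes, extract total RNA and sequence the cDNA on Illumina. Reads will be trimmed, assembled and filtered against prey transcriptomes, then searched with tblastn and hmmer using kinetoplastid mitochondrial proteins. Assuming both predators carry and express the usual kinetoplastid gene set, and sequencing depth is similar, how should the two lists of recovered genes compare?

Let's start with what reaches the membrane. We collect predators, uneaten prey and prey still being digested. Both prey species are kinetoplastids, so their mitochondrial transcripts will match our queries too. Could that make the lists differ? Leftover prey sequences could add false entries if one reference transcriptome were poor, while loose filtering could remove real predator genes. But these are different genera, so we should be able to separate them at the nucleotide level. If we subtract only near-identical matches and check the survivors in gene trees, this should affect few entries.

Next we have RNA editing. Many kinetoplastid mitochondrial messages only acquire a readable frame after uridines are inserted and deleted. That would badly hamper a search of genomic DNA, but we are sequencing RNA, which includes the mature messages. Partly edited molecules will still fragment the assemblies, and short, divergent or scarce transcripts may escape both searches. For a systematic difference, though, one predator would need far less mature message or much more divergent proteins than the other, and nothing given suggests that. We mostly need one recognisable stretch to count a gene, which is easier than assembling it completely.

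So we should expect two broadly similar, strongly overlapping lists, both probably somewhat short of the full set. The shared core should include cox1, cox2, cox3, cob and the better-conserved complex I subunits, such as nad1, nad5 and nad7. Any differences should fall mainly among difficult targets such as atp6, rps12 and the small nad genes. If a gene appears in only one predator, we should use that sequence to search the other's unfiltered reads, ignoring Ts where helpful, and treat its absence as non-detection rather than gene loss.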